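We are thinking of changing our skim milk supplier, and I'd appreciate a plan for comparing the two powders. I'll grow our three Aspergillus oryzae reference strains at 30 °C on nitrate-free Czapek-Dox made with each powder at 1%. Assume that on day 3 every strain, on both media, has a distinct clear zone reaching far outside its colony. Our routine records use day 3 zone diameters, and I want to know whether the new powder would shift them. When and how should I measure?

Measure on day 3, as soon as the plates come out. The time to worry with A. oryzae is when its mycelium overtakes the clearing and hides it, so that a producer looks weak or negative. Then I would consider seven days of refrigeration before scoring. In your case all the zones extend far past the colonies on both powders, so their edges are available to measure. You also need that particular day's value, and zones can change during storage.

1. Decide beforehand how large a shift in diameter would matter, using the normal variation in your routine records.
2. Prepare both media side by side with the same base, pH, heat treatment and volume per dish. Keep an uninoculated plate of each to show its starting cloudiness.
3. Spot 1,000 conidia per plate, using one suspension per strain for both powders. Three plates for each combination is a reasonable start.
4. Code the dishes and intermingle them in the incubator at 30 °C.
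5. At 72 hours, view them against a dark background. Milk plates need no developing reagent. Take two clearing diameters at right angles and average them, then do the same for the colony, so that you can see whether growth changes too.
6. Repeat with freshly prepared media and suspensions on at least two more occasions.
7. For each strain and occasion, subtract the mean zone diameter on the old powder from that on the new. Report each strain's average difference with a confidence interval across occasions.

A shift would tell you that the powder affects your readout, without showing that secretion itself has changed. Accept the new powder if all three intervals fall within your chosen tolerance. Otherwise, keep the old supplier until you have set new day 3 reference ranges.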